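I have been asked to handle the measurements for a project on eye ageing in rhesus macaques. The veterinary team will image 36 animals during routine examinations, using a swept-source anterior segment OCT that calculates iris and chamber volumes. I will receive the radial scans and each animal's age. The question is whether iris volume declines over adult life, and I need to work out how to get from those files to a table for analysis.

Normally I would export the volumes from every sharp scan, but sharpness does not guarantee a complete outline. In older people, the CASIA SS-1000 with V.7J.8 regularly drops the iris root and pupil margin. Iris volume falls 7-10% short of expert tracing on average, and unevenly between eyes, while chamber volume is only about 1% over. I expect something similar in macaques, though I have to see it before I commit to retracing.

I will look over both ends of the iris in every animal. A second reader and I will then separately edit about 10 eyes spanning narrow and wide angles. On each slice we will carry the iris to the ciliary body junction and pupil margin, put the recess at the angle's apex, repair posterior iris and anterior lens borders, and recompute.

Changes too small to affect an age trend would persuade me to keep the automatic values. Disagreement as large as our edits would make me report iris volume as uncertain. If the change matters and clearly exceeds our disagreement, I will correct all 36 animals.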